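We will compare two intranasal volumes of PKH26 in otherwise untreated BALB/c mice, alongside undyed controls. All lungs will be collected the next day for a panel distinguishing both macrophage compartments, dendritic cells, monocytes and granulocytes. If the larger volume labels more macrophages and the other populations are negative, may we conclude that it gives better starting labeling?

Macrophage autofluorescence is the obvious objection, but your undyed controls supply the threshold. I also considered the reliance on a single harvest, since effects can subside before they are measured. An aortic clip in a pregnant rat, for instance, nearly stops flow initially but seems milder days later, probably through compensation. With PKH26, dendritic cells can acquire dye during allergen challenge and appear clean by the endpoint, while monocytes and granulocytes stay negative throughout.

That error requires an intervening response about which the final sample is taken to speak. You have no challenge, and you assess specificity at the very moment your claim concerns. The conclusion would be sound. Proceed with the single harvest, and report alveolar and interstitial labeling separately, accepting that both may be substantial.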